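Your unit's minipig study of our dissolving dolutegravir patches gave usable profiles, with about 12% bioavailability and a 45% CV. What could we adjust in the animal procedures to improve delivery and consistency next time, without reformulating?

I'd test longer wear and tighten up application. Tips rich in poorly soluble drug can take days to dissolve in live minipigs, even if hours suffice in excised skin, and any still attached leave with the patch. Incomplete insertion also causes low delivery and scatter.

- Since timing depends on formulation, pilot 24, 48 and 72 hours in live animals. Choose the shortest tolerated wear at which tips are gone and residues level off.
- Use one flat, thin-skinned site, clipped the day before and thoroughly dried.
- Apply under sedation to taut, supported skin with a force-controlled applicator, starting around 30 N for 30 seconds for a small array. Keep to one operator.
- Cover with an occlusive dressing and jacket, and prevent rubbing or chewing.

Check insertion on excised minipig skin by OCT or staining. In the study, assay used patches and skin swabs. High or variable residues point to wear time or application, whereas consistently low ones suggest a lingering depot, so sample for longer. An intravenous reference in the same animals would also separate out differences in clearance.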